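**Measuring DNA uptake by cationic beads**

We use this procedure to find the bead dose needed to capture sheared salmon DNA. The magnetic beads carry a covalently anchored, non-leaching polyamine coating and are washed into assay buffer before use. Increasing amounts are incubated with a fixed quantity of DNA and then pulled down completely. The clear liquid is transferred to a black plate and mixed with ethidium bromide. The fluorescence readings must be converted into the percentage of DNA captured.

Use one dye-only blank for the whole plate. Separate blanks for each dose become necessary when a polymer shares the well with ethidium and quenches it. Certain soluble polylysine copolymers can lower the dye's signal by around a quarter, so that ordinary subtraction exaggerates how much dye they exclude. Here the polymer leaves with the beads before any dye is added, and every well has the same background.

1. Carry a DNA sample without beads through the same incubation and transfer. This is the reference, D, and it accounts for DNA lost on tube walls.
2. Prepare replicate wells of assay buffer with dye. Their mean, B, represents what a sample would read if all its DNA had been captured.
3. Include a dilution series of the same DNA. Fluorescence stands in for concentration only over the range where this series is linear.
4. Give every well the same final volume, dye concentration and incubation, and read them at one gain. Differences in signal will then reflect differences in DNA.
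5. For each supernatant reading S, calculate the percentage remaining as 100 × (S − B)/(D − B). The same B belongs in both places because neither sample nor reference contains polymer.
6. Subtract that percentage from 100 and plot the result against bead dose. Choose the smallest dose on the plateau, since extra beads beyond it capture little more.

A supernatant that reads the same as dye alone can be taken at face value. Record its DNA content as below the detection limit of the assay.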